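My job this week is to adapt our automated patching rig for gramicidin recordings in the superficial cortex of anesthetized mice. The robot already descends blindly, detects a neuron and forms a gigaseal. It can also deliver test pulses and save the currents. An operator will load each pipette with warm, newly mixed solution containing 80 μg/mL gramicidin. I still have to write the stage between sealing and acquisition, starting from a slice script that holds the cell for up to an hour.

Usable patches made with this solution in living cortex gain access within about 10 minutes, and those left above 100 MΩ reportedly never get there. Having a motor advance the pipette shouldn't alter how pores form. If I copy the one-hour timeout, the robot will sit idle for 50 unnecessary minutes on every failure.

I'll zero the clock at seal detection and send −10 mV steps every 30 seconds. The code will compute Rs in MΩ as 10 divided by peak current in nA, averaging the estimates from the raw peak and an exponential fit extrapolated to step onset. A plateau below 100 MΩ will trigger acquisition. A value above 100 MΩ at 600 seconds will trigger retraction and a request for another pipette. A gentle downward slope won't reset the clock, and a steep fall alone won't be flagged as rupture.

Since the evidence for this timeout is thin, I'll save every trace. Repeated timeouts should prompt a fresh solution. If accepted cells pile up near 600 seconds, I'll let a few slow ones run on, and raise the setting only if they deliver usable data.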